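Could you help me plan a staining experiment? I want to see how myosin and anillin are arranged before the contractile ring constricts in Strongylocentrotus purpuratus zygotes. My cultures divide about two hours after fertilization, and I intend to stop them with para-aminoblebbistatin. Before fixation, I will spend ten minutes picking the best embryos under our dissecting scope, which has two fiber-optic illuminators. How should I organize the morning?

Drop the ten-minute sorting step and keep the embryos dark until fixation. Although this drug is described as photostable, 5–7 minutes of intense white light can restart cytokinesis without washout. You could end up staining contracting rings and calling them arrested.

1. Add the stock to rapidly vortexing calcium-free seawater to reach 100 µM.
2. Transfer the zygotes about 60 minutes before cleavage, cover them with foil, and hold them at 10–15°C.
3. Follow timing in a separate dish of solvent-treated siblings.
4. To inspect the treated culture, withdraw 200–300 µL, look briefly under dim transmitted light, and discard that sample.
5. Once the controls divide, fix unexposed embryos under dim light. Pick your specimens afterward.

Arrested embryos should show a broad equatorial band of myosin and anillin clusters. Slight flattening or elongation 20–30 minutes after control division is normal. Deep furrows with concentrated myosin should prompt you to review their light exposure.

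No safe light dose is established. If live sorting is essential, first test short, dim exposures against covered siblings at the same temperature.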